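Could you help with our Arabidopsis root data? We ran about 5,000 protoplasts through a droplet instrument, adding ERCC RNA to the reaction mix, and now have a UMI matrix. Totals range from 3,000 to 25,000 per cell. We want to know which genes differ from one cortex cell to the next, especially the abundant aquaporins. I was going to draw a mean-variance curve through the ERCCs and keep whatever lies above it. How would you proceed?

These counts arise when each droplet captures a small, random share of a cell's transcripts and UMIs collapse the PCR copies. For endogenous genes, that sampling is almost Poisson once droplet totals are accounted for. ERCCs can scatter much more, so your curve could hide real variation. An unwarranted dispersion of 0.1 doubles the expected variance of an aquaporin averaging ten UMIs.

1. Delete the ERCC rows, then compute the total N_i for each of your n cortex cells.
2. For a gene with counts k_i, take the unlogged fractions X_i = k_i/N_i and the mean M = Σk_i/ΣN_i.
3. Compute V = ΣN_i(X_i − M)²/(n − 1). Sampling alone predicts V = M, so rank by V/M.
4. Draw repeated datasets from Poisson(N_i × M) to set a cutoff that controls the false discovery rate.
5. Check that aquaporin hits also exceed 1 + 0.01μ, where μ is their mean count.

Experience varies between labs, so confirm that weak genes follow V = M on logarithmic axes, and ideally run purified root RNA too. Uneven lysis could also contribute excess variance.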